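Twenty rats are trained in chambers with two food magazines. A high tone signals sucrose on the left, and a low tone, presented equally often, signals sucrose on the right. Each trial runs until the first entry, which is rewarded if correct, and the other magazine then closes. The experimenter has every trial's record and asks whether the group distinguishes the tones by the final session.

Start with how learning reaches the record. When rats approach freely throughout rewarded and unrewarded cues, it can appear in entries, time or latency, which justifies combining them within each animal. Here every trial yields exactly one choice, and a quick rat and a lingering rat must both pick the correct side.

A rat ignoring the tones and going left with probability q is correct with probability 0.5q + 0.5(1 − q) = 0.5. Therefore, calculate correct choices divided by trials for each rat, and test those proportions against 0.5 as usual.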